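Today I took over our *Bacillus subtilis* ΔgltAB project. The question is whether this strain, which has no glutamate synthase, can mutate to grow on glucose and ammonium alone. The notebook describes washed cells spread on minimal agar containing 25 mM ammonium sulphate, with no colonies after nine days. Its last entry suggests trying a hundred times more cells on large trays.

I will raise the ammonium first. A stand-in enzyme, such as aspartase working backwards, needs far more of it than the native pathway, so bigger trays might only hold more mutants that cannot grow. I will pour glucose agar with 134 mM ammonium sulphate plus 74 mM urea, alongside the old recipe and each change alone. Each plate gets about 10⁷ washed cells and at least eight days at 37°C. Until then I have no grounds for calling suppressors rare, and any blank result applies only to the concentrations I tested.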